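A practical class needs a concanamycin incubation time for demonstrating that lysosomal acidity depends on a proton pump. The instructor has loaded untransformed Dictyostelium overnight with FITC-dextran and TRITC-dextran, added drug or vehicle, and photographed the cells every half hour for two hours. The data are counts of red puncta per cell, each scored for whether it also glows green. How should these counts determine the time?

The usual approach is to choose a time when healthy wild-type cells respond strongly. It fails when the drug can also generate the counted signal by a route other than the one being studied, as happens with GFP-Atg8 in autophagic flux assays.

To see why, write the mean reporter count in vehicle as A + B, where A represents autophagic structures and B represents aggregates and other membranes. Exposure for time t adds F(t) through blocked autophagic turnover and N(t) through side effects. Subtracting vehicle from drug gives

Δ(wild type) = F(t) + N(t).

One measurement cannot separate two unknowns. A matched autophagy-null strain with the same reporter has F(t) = 0, so its Δ estimates N(t). Wild-type accumulation therefore sets the shortest exposure, and the onset of a null response sets the longest, even if inhibition remains partial.

These cells, however, are untransformed. They contain no Atg8 reporter to aggregate, and nothing is being attributed to autophagy. Their puncta are compartments holding dextran. Acid quenches FITC while TRITC stays bright, so a red compartment gains green when its pH rises. That is exactly the effect to be demonstrated, and an autophagy mutant would have nothing to separate. The wild-type series is enough.

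1. For each cell, divide the number of puncta showing both colors by the total number showing red. This fraction, f, allows for differences in compartment number.
2. Keep imaging settings and thresholds fixed, and average f for each treatment and time.
3. Calculate D(t) = mean f(drug) − mean f(vehicle). This accounts for compartments that are normally near neutral, such as post-lysosomes.
4. Choose the earliest time at which D(t) is large enough to see easily and the cells remain healthy.
5. Repeat that incubation with fresh cultures to confirm that it is dependable, then use it for the class.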